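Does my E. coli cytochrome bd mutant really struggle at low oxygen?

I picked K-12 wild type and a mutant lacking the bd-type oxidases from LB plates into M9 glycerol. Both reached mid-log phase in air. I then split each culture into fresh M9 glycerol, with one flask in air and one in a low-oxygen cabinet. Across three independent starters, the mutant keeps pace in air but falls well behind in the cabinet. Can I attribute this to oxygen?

Your mutant was already multiplying in liquid M9 glycerol when you split it, so yes, the straightforward interpretation holds.

The time to worry about the source plate is when a respiratory mutant comes off rich agar and never gets going in defined broth. That transfer changes the food and the physical setting together. A Bordetella bronchiseptica strain with only the Cta1 oxidase stalls this way, and growing it first on an agar version of the broth gets it started. Your cells made it from LB to M9 before the comparison began, and the portion left in air carried on normally. Adding an M9 plate would answer nothing here.

Estimate the exponential growth rate in each flask from the slope of ln(OD600) against time. For each starter, divide the low-oxygen rate by the rate in air, then compare those ratios between strains. Keep flask shape, fill volume and shaking identical, since they affect oxygen supply. Your finding fits the high oxygen affinity of cytochrome bd, and restoring the genes is the usual confirmation.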